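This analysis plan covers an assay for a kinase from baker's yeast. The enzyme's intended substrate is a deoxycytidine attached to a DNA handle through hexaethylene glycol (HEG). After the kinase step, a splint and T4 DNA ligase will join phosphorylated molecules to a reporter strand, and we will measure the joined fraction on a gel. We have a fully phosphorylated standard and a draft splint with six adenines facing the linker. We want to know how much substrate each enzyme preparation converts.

Ligation yield across a tether depends on whether the unpaired splint bases fit within its reach or loop out. Stacked adenines resist looping, and six of them extend about 29 Å against HEG's usual 19 Å. The draft splint could therefore make an active kinase look nearly dead. We will replace those adenines with two thymidines, which match the tether. Even six thymidines should outperform six adenines by tens of times. Because this guidance comes from one model junction, we will confirm efficient capture of the phosphorylated standard before interpreting any faint band as low kinase activity.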